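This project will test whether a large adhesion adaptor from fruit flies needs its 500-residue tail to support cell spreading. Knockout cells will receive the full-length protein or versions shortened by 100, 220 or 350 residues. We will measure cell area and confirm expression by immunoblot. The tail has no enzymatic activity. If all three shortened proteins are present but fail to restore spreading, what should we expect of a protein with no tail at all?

We will delete the entire tail and measure the remainder directly, because the shorter constructs could all fail through one shared defect. We do not expect recovery, but cannot exclude it. It is known in one large viral protein in cultured cells, and its frequency is unestablished.

Two independent clones will be assayed and blotted beside wild type, knockout and an inactive truncation. Inactivity will support a requirement only if the remainder accumulates, appears folded and fails another endpoint. If spreading reproducibly exceeds the knockout's, we will call the tail dispensable for spreading and report the percentage of wild type.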